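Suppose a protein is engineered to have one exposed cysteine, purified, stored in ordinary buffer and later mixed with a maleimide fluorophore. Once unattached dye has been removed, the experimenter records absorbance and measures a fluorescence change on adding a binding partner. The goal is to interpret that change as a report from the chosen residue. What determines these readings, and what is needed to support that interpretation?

Let f be the fraction of cysteines present as free thiol, D the dye concentration and t the time. Thiols react quickly, while n amines each react with a small rate constant k. With excess dye and modest amine modification,

dyes per protein ≈ f + nkDt.

Absorbance measures only this sum, and either population can signal binding. Specificity therefore requires f near one and a small Dt.

Storage lowers f through disulfide dimerization. TCEP does not invariably reverse this, for reasons unknown, so f must be checked. Treat with 10 mM DTT for 30 minutes at room temperature, compare with untreated protein by nonreducing SDS-PAGE, and adjust until essentially only monomer remains. Desalt thoroughly, since DTT consumes dye, and label before reoxidation occurs.

More dye or time enlarges the second term without freeing any cysteine. Hence use a fivefold excess for two hours at room temperature near pH 7.4. Cysteine-free protein estimates that term and should remain almost unlabeled.

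Finally, a sum of one cannot identify its parts. Tandem mass spectrometry of tryptic peptides must place the dye on cysteine and show none on lysines or the amino terminus.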